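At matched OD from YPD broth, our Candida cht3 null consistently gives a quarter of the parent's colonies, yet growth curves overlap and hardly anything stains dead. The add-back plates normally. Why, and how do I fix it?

Your null is almost certainly plating as clumps. Cht3 is the main chitinase separating mother from daughter, so without it cells grown in YPD broth stay joined at the septum. A cluster of four contributes roughly four cells' worth of OD but makes one colony. That fits the normal growth, low death and rescue by the add-back.

To confirm, look at the exact suspension you plate, ideally with calcofluor white, and count cells per cluster for about 100 units, including singles. An average around four times the parent's accounts for the whole gap.

In C. albicans this defect depends on growth conditions, so try preventing it. Grow all three strains on nutrient-poor Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for 14 hours, then wash straight into PBS with no broth step. Separation isn't guaranteed, so recheck cluster size. Report the medium, since wall phenotypes may change too.

If you need broth-grown cells, try sonicating all strains on ice at low power, in three pulses of 5 to 10 seconds, though septa may hold. Titrate to where colony counts plateau without increased dead staining. Vortexing or EDTA won't do much, because the link is wall material. If clusters persist, try a short chitinase digestion, although this is best avoided before wall stress assays.

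If they won't separate without damage, correct the counts using measured cluster size, or standardise inocula by OD or dry weight. For killing assays, normalise each strain to its own untreated count, remembering that one survivor is enough for a cluster to form a colony, which flatters the mutant. Should your broth cultures be mostly single cells after all, plate on YPD with 1 M sorbitol to test for fragility during plating.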